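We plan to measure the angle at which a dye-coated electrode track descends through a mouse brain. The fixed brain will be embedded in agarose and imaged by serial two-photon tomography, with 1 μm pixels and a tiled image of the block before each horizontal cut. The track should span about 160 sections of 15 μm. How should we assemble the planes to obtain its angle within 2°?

Torn or stretched sections are no concern, because each plane is imaged while still in the block. The difficulty is that the answer compares positions recorded many steps apart. Whenever small displacements favour one direction, they add up, and good agreement between successive steps says little about agreement between the ends.

In this instrument, adjacent planes can match within 20 μm while the first and last differ by a few hundred. The movement can lie mainly along one axis, probably because the blade always advances the same way. Over our 2,400 μm, a drift of 240 μm would give a vertical track a smooth slant of nearly 6°, which we would blame on the insertion. Stage coordinates would miss movement of the specimen, and registering on tissue could straighten a track that really slants.

The assembly therefore needs a reference of known shape. Spheres serve, since all their cross-sections share one lateral centre. Mix fluorescent agarose beads of about 90 μm into the embedding medium, aiming for a few hundred per plane. In each stitched plane, fit a radially symmetric profile to every bead to obtain its centre and uncertainty, and reject poor fits. Pair nearest neighbours in consecutive planes, keeping beads seen in at least two physical sections. Solve for all offsets together by least squares, separately in x and y, with one plane fixed at zero and each pair weighted by the inverse of its summed variances. Subtract the offsets, confirm that beads withheld from the fit stand upright, and then fit a line to the track.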